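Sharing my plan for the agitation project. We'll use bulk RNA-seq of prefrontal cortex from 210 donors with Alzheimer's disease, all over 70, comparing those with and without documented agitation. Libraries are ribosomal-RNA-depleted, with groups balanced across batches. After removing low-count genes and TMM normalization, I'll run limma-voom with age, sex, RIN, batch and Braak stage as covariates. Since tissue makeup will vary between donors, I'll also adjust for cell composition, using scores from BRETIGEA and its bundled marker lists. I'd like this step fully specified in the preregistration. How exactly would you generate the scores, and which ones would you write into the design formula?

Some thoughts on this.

BRETIGEA's default returns six scores, for astrocytes, endothelial cells, microglia, neurons, oligodendrocytes and oligodendrocyte precursors. With 210 donors, the degrees of freedom are affordable, and batch balance removes one obvious confounder. My concern is whether each score measures its label, because the first singular vector of a marker set always yields a number, whatever drives those genes.

For the five major types, distinctive markers should covary strongly enough with abundance to be useful. Precursors are less convincing. They are a small population in aged cortex, and genes that distinguish them among isolated cells can also be expressed by more abundant neurons and glia. The bundled lists also draw on mouse data, which may transfer imperfectly. A precursor score could thus move with other cell types while missing real precursor changes. Including it could add collinearity or absorb neuronal expression related to agitation. I think that risk is substantial, although I cannot establish it for this cohort.

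Astrocyte and microglial scores will partly reflect activation, but gliosis is too important here to leave unadjusted. RNA degradation could move the neuronal score, though RIN is already in the model. Neither persuades me to drop those terms.

I would preregister brainCells on the filtered, TMM-normalized log2 counts per million, with unique human gene symbols as row names, nMarker = 50, species = "combined", method = "SVD" and scale = TRUE, stating the package version. Scores would be computed once across all donors, blind to agitation, then standardized and entered as covariates, with voom run on the original filtered counts and their TMM factors.

My formula would be ~ agitation + age + sex + RIN + batch + Braak + ast + end + mic + neu + oli. The precursor score stays out of the primary model and appears only in a declared sensitivity analysis.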